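A rare mistake, given enough opportunities, can outnumber the rare thing you are seeking. Consider genotyping a plant family. Some software too readily reports two different alleles, probably because it ignores base quality. Most positions never vary, so these slips accumulate into a long list of imaginary variants, even under a strict confidence cutoff.

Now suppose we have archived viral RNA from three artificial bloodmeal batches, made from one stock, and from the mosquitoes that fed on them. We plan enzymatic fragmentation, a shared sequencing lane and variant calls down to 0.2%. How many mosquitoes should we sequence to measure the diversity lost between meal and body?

We too are treating each mismatch among thousands of positions as a discovery, so occasional errors will add up to apparent variety. The viral genome's unvarying sites correspond to the plant's, and any errors peculiar to the meal will seem to vanish in the mosquito. More mosquitoes would only make an exaggerated bottleneck more precise.

Here, though, changing software is unlikely to help. Bloodmeal RNA can carry a batch-specific excess of rare G>U calls, probably from oxidation in blood, raising diversity severalfold even without acoustic shearing. So before fixing your sample size, sequence all three meals with a few bodies. At matched depth, compare all twelve substitution types, keeping G>U apart from C>A. If a meal shows the excess, use an unaffected batch or the stock as your baseline, and calculate your replicates from that.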